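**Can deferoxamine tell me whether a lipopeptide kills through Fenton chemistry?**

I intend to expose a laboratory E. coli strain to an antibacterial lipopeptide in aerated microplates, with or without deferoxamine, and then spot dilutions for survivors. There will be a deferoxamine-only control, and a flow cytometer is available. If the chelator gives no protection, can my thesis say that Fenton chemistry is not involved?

**Best answer**

Reading failed protection as "no radicals involved" is common, but it skips showing that radicals fell. A different chelator, dipyridyl, actually boosts radical probe signal and killing by membrane-active SM10 in at least one aerobic E. coli strain, despite being nonlethal alone. The picture is mixed across labs and compounds, and deferoxamine may behave differently, so test your pairing.

Set up solvent and lipopeptide with no deferoxamine and with two concentrations suited to that chelator. In three independent cultures, count survivors and measure the hydroxyl radical probe HPF by cytometry against unstained cells. If killing increases or the signal does not drop, deferoxamine cannot answer your question. Protection with a lower signal makes a radical contribution plausible. Unaltered killing counts against a requirement only with the signal at baseline.

Also compare chelator-free killing and HPF signal with and without oxygen, using anaerobic starters and sealed, argon-purged broth. Anaerobic protection could reflect either less reactive oxygen or altered metabolism. Write "reactive oxygen is not required" only if killing persists, little signal remains and an obligate aerobe fails to grow in matching vials.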